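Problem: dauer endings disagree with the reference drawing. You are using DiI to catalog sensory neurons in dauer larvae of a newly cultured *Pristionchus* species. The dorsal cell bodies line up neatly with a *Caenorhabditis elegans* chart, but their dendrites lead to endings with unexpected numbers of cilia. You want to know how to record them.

Recheck the names first, because different neurons can produce the same staining pattern. The row that is ASK, ADL, ASI in *C. elegans* has a lookalike in adult *P. pacificus* that is probably ADF, ASK, ADL, with two cilia on a bulbous base on its foremost cell. Your species and stage may differ again. Locate ADL by its axon, which misses the amphid commissure, enters the nerve ring laterally and branches both dorsally and ventrally. Rebuild the map around it using cell positions and independent markers, then record endings under provisional names.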